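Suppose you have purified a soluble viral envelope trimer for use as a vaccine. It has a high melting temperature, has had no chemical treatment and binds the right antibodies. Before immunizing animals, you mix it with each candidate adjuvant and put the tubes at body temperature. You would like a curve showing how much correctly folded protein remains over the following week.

Each point on that curve comes from withdrawing a sample and measuring how much antibody still recognizes it. The signal therefore reflects what the adjuvant has done to the protein, and that can outweigh thermostability.

For unfixed HIV Env, expect most binding to survive a week in saline and about half in saponin complexes. In roughly 20% carbomer-lecithin, prepare for nothing detectable within three days. You might picture the trimer slowly opening while its monomer epitopes persist, but apex and CD4-binding-site signals go together.

So sample the real formulation at 0, 2, 6, 12, 24, 48 and 72 hours. For a quaternary antibody and a monomer-reactive one, separately calculate 100 × response at time t / untreated starting response, staying in the linear range. Record open-form binding directly, and run native gels, since disappearing trimer may never give an open-form signal.

If loss is too fast, change adjuvant or cross-link, then retest. This picture rests on few trimers, so check your own antigen and dose, and remember that only immunization shows whether the vaccine works.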